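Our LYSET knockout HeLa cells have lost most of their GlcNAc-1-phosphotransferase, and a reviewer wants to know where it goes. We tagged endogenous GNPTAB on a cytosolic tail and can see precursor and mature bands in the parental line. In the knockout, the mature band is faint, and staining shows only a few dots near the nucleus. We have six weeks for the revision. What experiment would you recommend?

The natural first move is overnight bafilomycin followed by LAMP1 costaining. Unfortunately, that can restore your enzyme in the Golgi even if lysosomes normally consume it. Impaired exit is the likely explanation, though it is inferred from staining and depends on the line.

Spend your time on lysosome blots without that drug. Load parental and knockout cells with dextran-coated magnetite for 24 hours. During the 24-hour chase, give half the dishes E64d, leupeptin and pepstatin A. Homogenize without detergent, remove nuclei, capture lysosomes magnetically, and probe for Golgi and endoplasmic reticulum contaminants.

Quantify precursor, mature enzyme and fragments against LAMP1. Expose long and keep everything around 15–20 kDa, where stubs missed by staining may run. Parental lysosomes can contain some enzyme, so look for an excess with fragments.

Do not skip the inhibitor dishes. Even your hydrolase-depleted lysosomes can digest the enzyme to below parental levels, and protection may be what reveals its arrival. Stain matching coverslips, using GNPTAB-null cells to check those dots. If nothing appears, report the destination as unresolved.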